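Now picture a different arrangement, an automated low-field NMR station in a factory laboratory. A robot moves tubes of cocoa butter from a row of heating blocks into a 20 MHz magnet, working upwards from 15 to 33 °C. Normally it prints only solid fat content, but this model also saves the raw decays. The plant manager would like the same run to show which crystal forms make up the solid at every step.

You might give each phase one curve. But a lone sinc seems unable to describe β/β′ crystals fully, and the α Gaussian takes up the slack. You can invent α worth a quarter of the signal, enough to outrank the real crystals in warm tubes.

So have the station record 100 microseconds of FID and then CPMG echoes through the liquid's decay. Offer the fit many curves, each class within boundaries.

Alpha gets twenty Gaussians, exp[−½(t/T)²], only between 11 and 13 microseconds. Beta and beta-prime, which we cannot separate, share forty curves, exp[−½(Bt)²]·sin(At)/(At), with A from 0.145 to 0.190 radians per microsecond. Both grids are linear. Optimise B on well-tempered butter, expecting 0.060–0.067 per microsecond, and leave it alone.

Next come three logarithmic grids of a hundred exponentials each. From 17 to 45 microseconds is more β/β′, please remember that. From 50 microseconds to 2 milliseconds is semisolid, and onward to 1.2 seconds is liquid.

Find the amplitudes by non-negative least squares, add within classes and divide by the total. These are rough, lightly validated fractions, so check some temperatures with X-rays.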